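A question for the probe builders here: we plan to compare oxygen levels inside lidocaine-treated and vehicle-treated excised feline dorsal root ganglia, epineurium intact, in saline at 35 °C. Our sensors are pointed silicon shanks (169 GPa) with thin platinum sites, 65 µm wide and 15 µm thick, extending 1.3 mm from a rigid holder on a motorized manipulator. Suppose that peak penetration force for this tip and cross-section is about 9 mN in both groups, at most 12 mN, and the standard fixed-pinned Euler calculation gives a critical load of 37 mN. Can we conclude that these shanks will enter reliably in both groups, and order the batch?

Let's first see what the 37 mN assumes. Bending about the thin axis, we have a second moment of area of 1.83 × 10⁻²⁰ m⁴, which at 169 GPa and 1.3 mm does give 37 mN for a fixed-pinned column, about three times our worst penetration force. Crushing of the shank is no concern, since 12 mN over this section is only 12 MPa. We can also set aside a lidocaine effect on the sheath, because the force ceiling covers both groups.

Now we look at the ends. The rigid holder justifies a fixed base, but only the tissue can pin the tip. If the tip is free to move sideways, our critical load falls about eightfold to 4.5 mN, half the typical penetration force. So we depend on lateral restraint developing before puncture.

How much do we need? Treating the contact as a sideways spring, we need roughly 7 N/m to carry 12 mN. A point seated in a dimple on a well-anchored ganglion could plausibly get that, and sharp tips often do catch. But we are pressing on a wet, curved, tough sheath around an excised body whose mounting is unspecified. The tip may skate before it seats, or the ganglion may roll and carry a seated tip with it. Knowing the axial penetration force excludes neither.

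We therefore can't yet conclude that entry will be reliable, because buckling through sideways tip motion remains a real risk in both groups. We should hold the batch order until a few sample shanks have entered treated and vehicle ganglia in 35 °C saline without skating or bowing, with the tissue anchored and approached perpendicularly as it will be in the experiment.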